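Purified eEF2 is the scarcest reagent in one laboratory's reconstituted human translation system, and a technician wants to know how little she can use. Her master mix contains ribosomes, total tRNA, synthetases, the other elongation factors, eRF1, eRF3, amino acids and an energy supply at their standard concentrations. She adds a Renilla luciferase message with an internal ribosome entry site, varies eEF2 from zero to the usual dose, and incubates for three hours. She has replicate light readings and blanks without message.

A reading arises as L = B + c × N, where B is background, N is the amount of finished enzyme, and c is the signal per unit of enzyme. Ratios of corrected readings measure the yield of normal protein provided that every tube makes the same product.

That condition can fail when eRF1 and eRF3 are absent for hours. Ribosomes then appear to run through the stop codon, producing longer enzyme that may give nearly full light. The evidence is mixed across laboratories, so anyone omitting those factors should check for RNase-resistant upshifts on a blot.

Here, both release factors are in the master mix at their normal doses. They outcompete mismatched tRNAs at the stop in every tube. Changing eEF2 alters how much protein gets finished, which is exactly what light reports. The standard calculation therefore applies.

1. Average the blanks to estimate B, and subtract it from every reading. The remainder equals c × N.

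2. Read a dilution series of the brightest reaction to confirm that signal is proportional to enzyme. Dilute all samples equally if the assay saturates.

3. Divide by the corrected mean at the usual dose. Because c cancels, relative yield is Y = (L − B) / (L at the usual dose − B).

4. Plot mean Y against eEF2 concentration, showing the spread among independent reactions. Expect almost no signal at zero, since ribosomes need eEF2 to translocate efficiently.

5. Decide what loss is acceptable, and select the lowest dose that reliably stays within it.

6. If the choice rests on a small difference, use about 16 × (standard deviation / difference)² independent reactions per dose for 80% power at 5% significance. A difference as large as the standard deviation calls for about sixteen.

The technician can choose her working dose for three-hour reactions directly from this curve.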